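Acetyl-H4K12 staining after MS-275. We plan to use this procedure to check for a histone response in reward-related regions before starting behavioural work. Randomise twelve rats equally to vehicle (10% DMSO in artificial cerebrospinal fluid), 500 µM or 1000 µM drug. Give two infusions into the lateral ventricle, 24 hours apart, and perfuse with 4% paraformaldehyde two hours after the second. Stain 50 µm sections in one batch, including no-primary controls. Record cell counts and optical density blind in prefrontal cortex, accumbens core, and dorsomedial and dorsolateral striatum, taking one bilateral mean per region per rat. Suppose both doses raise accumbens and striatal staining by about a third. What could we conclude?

Following the drug from the cannula, some will enter tissue beside the infused ventricle, while much will leave with the cerebrospinal fluid. The infused side could therefore respond more strongly. Your bilateral mean handles that reasonably well: even a two-thirds rise on one side and none on the other would correctly average to a third. Asymmetry could understate the local peak, but it would not create an increase over vehicle. You can inspect the two sides separately in the same images.

Distance matters too. Accumbens and dorsomedial striatum lie near the ventricle, whereas prefrontal cortex may receive less drug, so a weak cortical response would not show that its HDACs are insensitive.

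From tissue to number, perfusion fixes the histones in place, and antibody binding converts acetylation into staining. Incomplete penetration of 50 µm sections and nonlinear development could distort the size of the change, while counts rise as faint nuclei cross the detection threshold. To produce a false increase, though, processing would have to favour both drug groups systematically. That is unlikely with randomised animals, matched vehicle and one staining batch.

Provided the rise stands clear of the variation among your four rats per group, you can conclude that this regimen increases acetyl-H4K12 immunoreactivity in accumbens and dorsal striatum two hours after the second infusion, as expected from HDAC inhibition. It need not mean exactly a third more acetylated histone, and similar responses don't prove saturation. It does support taking 500 µM into the behavioural work.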